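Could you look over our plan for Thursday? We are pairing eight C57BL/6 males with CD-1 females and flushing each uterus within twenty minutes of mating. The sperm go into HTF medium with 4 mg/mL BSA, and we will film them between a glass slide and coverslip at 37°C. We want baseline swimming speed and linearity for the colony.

Change the chamber surface before Thursday. Even with your BSA, expect most freshly ejaculated sperm to become tethered to glass by the head, dragging down straight-line velocity and linearity.

Try a thin, dried film of 0.5–1% agarose on both glass faces, rehydrated with warm HTF. Divide one fresh uterine flush between this chamber and an untreated one, and count fixed heads with beating tails. Epididymal sperm cannot validate the film because they rarely stick anyway. Proceed when roughly a tenth or fewer attach and tails beat normally, taking your baseline from free swimmers.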